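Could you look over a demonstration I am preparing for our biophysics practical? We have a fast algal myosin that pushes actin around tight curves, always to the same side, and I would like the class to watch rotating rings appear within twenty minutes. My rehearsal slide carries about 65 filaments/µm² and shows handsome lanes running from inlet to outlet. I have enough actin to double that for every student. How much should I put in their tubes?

Give them less, enough for about 15 filaments/µm². Although rings need collisions, crowding seems to stabilise the lanes laid down by perfusion, so doubling the actin would probably make rings rarer and later still.

Try 2.4 µM filaments with a fluorescent trace, bind without ATP, rinse, and then add ATP. Check density by dividing the fluorescent count by both area and labelled fraction. With a fast motor, allow about ten minutes for settled rings. This target comes largely from one myosin, so rehearse a little above and below it.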